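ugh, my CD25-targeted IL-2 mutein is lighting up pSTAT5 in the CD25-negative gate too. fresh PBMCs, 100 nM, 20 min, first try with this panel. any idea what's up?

Most likely it's just the dose. At 100 nM, many IL-2 muteins signal through CD122 and the common gamma chain without CD25, especially on NK and memory CD8 cells. Run tenfold dilutions from 100 nM to 0.1 pM alongside wild-type IL-2, and compare EC50s in Tregs, NK cells and CD8s.

Your gate could also be hiding CD25-positive cells if the construct competes with the staining antibody or methanol has hurt the stain. Compare CD25 in treated and untreated wells. If it drops only with treatment, use a noncompeting clone, and add FOXP3 either way. If it's poor in both, try a methanol-resistant fluorophore.

If unstimulated cells look positive too, check compensation with a pSTAT5 FMO and rest the cells for an hour. I'd only blame the mutein if the titration shows little Treg window.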